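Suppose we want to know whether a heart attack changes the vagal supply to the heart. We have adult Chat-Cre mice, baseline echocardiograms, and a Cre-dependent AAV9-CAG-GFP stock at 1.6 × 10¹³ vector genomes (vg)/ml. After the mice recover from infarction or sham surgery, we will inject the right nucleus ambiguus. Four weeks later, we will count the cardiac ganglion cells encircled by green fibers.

That comparison needs mice that reach week four. AAV in the ventrolateral medulla can reportedly turn suddenly toxic at two to three weeks, even after a smooth recovery, and you might blame the infarct. So dilute your stock tenfold in cold sterile PBS, to 1.6 × 10¹² vg/ml. Put 50 nl at each of three sites, about 300 µm apart along the nucleus. With immunostaining, that can still reveal axons in cardiac ganglia. No safe threshold is established, so first follow a few uninfarcted mice daily for all four weeks.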